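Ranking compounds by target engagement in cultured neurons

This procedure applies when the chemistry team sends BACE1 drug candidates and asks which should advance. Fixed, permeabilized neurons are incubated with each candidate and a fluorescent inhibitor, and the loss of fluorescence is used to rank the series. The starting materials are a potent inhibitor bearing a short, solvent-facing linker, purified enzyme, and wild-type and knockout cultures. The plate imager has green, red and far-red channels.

Each well's fluorescence comes from probe bound to BACE1 plus background, and only the bound portion reports competition. The dye forms part of the ligand and can shift potency a hundredfold. Choosing it for low autofluorescence alone can leave you ranking noise.

1. Make the Alexa488 conjugate first. Sulfonated rhodamines are a better starting bet than the cyanine Alexa647. Alexa568 is a second option, though it may stick to other proteins. The evidence covers few compounds, and silicon rhodamines can impair binding, so always complete the checks below.

2. Measure conjugate and parent IC50 in the same assay, because values from different methods can disagree widely. Include probe-only wells, since the dye can contaminate a fluorescent readout.

3. Confirm binding independently. In fluorescence correlation spectroscopy, adding enzyme should produce a slowly diffusing component.

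4. Estimate occupancy as c/(c + Kd), with c the free probe concentration and IC50 as a rough Kd. A Kd one tenth of c fills about 90% of sites, while a Kd ten times c fills about 9%, leaving little signal to compete away.

5. Stain the actual fixed neurons with 100 to 300 nM probe for 15 minutes at room temperature, pH 7.4, then titrate. Live overexpressing cells are no substitute, because they can stain with a probe that fails after fixation. Keep the permeabilization step, as these probes do not cross intact membranes.

6. Run unfixed cultures in parallel. If only they stain, suspect fixation and try competition and labeling before fixing.

7. Verify that signal disappears in knockouts and after preincubation with about 2 µM unlabeled inhibitor. This establishes the background.

8. Subtract that background and rank candidates by the concentration that halves the remaining signal. Hold the probe and its concentration constant, since both affect that value.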